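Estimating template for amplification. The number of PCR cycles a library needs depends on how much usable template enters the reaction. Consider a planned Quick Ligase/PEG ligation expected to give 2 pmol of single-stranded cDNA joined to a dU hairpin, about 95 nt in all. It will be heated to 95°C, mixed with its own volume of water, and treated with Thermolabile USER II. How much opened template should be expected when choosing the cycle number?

The expected amount is about 0.2 pmol. Under these conditions, USER II cleaves roughly a tenth of ligated product, for reasons that remain unexplained. Its nearly complete cleavage of free adapter in fresh ligation buffer would suggest 2 pmol, an overestimate of about tenfold.

Most of the shortfall can be recovered. Dilute 10 µL of ligation with 40 µL of water, purify on an RNA Clean & Concentrator column, and elute in 10 µL. Digest each 5 µL with 3 µL of water, 1 µL of 10× CutSmart and 1 µL of USER II (1 U/µL) for 15 minutes at 37°C. At this size and amount, recovery is about 90%, and the procedure as a whole gives about 85% cleavage. Opened template is then 2 × 0.90 × 0.85, or about 1.5 pmol, a gain worth roughly three ideal PCR cycles.

Verify cleavage on a denaturing gel as 1 − (treated/untreated intensity), using the ligated band and matched no-enzyme controls. Unless direct addition proves effective in the exact workflow, purify, digest in CutSmart, and choose cycles for about 1.5 pmol.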